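A few weeks in the fridge can make particles of messenger RNA and a membrane-active peptide gentler on cells, according to today's reading. Free peptide probably does the damage, and it may gradually join the particles or stick to the tube. The evidence is thin.

I also read about platelets. In citrated blood on a rotating mixer they gather into clumps, so a normal count can look mildly low after a few hours. The mechanisms differ, but both mixtures keep changing after preparation, and what was there initially is a poor guide to what is available later.

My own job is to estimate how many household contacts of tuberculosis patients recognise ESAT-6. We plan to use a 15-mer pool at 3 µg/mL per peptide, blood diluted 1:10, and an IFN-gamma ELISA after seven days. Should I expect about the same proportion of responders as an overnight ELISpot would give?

I shouldn't count on it. My week in the incubator corresponds to the time in the fridge or on the mixer, and intact peptide is what may dwindle. Here the probable route is cleavage by blood proteases. Dividing T cells need continued stimulation, so I could find too few responders and underestimate sensitisation. I can't predict by how much. Nor can I simply read the sample sooner, as with platelets, without shifting the assay towards circulating effector cells.

Pools that perform well overnight can give little or nothing in week-long whole blood, so I'll order recombinant ESAT-6 and use 5 µg/mL, keeping endotoxin under about 0.1 EU/mL. Not every laboratory sees the gap. I'll therefore try both forms at both times in known sensitised and unexposed donors, looking for peptide responses that appear only overnight. The unexposed donors will also set my positivity threshold, since contaminants in the protein could inflate the count.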